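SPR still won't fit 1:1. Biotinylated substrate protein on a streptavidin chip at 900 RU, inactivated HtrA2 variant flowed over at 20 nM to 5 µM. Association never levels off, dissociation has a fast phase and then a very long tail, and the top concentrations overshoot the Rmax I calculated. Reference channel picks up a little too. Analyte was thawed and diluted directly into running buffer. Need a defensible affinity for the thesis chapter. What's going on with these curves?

This is most likely avidity. HtrA2 is a trimer that can assemble further at higher concentrations or with substrate, so on a 900 RU surface it grips several neighbors and rebinds. Singly attached molecules leave quickly, while multiply attached ones give the tail. Check your Rmax too, since using the monomer mass underestimates it threefold for one trimer per substrate.

Aggregates from thawing and nonspecific sticking probably add the creeping association and reference signal. Gel filter into running buffer that day and take only the trimer peak, which also removes larger complexes that inactive HtrAs can form with host proteins. Include 0.05% Tween 20, adding 0.5 mg/mL BSA or raising NaCl to 300 mM if reference binding persists.

Then capture about 25, 75 and 200 RU of substrate, block all channels with biotin, and run a threefold series up to 1 µM at 50 µL/min with double referencing. Improvement from gel filtration alone on the old chip implicates aggregates, while a tail that shrinks with density indicates avidity or rebinding.

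If it stays biphasic, immobilize HtrA2 and flow the substrate, provided that is monomeric, or measure in solution by fluorescence anisotropy or ITC.

I wouldn't quote a KD from the present curves. Report an apparent KD from injections that reach a plateau, stating surface density and whether concentrations refer to protomers or trimers.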